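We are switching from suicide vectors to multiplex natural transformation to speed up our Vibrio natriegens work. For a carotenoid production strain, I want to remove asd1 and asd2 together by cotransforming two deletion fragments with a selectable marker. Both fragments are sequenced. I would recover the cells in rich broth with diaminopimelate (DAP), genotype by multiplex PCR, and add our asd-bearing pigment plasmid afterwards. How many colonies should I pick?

Establish the pigment plasmid first, with its asd expressed constitutively and no overlap with either fragment's homology arms. However the edits are delivered, cells losing both genes stop making DAP, and this organism seems unable to use the supplement instead, possibly because it cannot import it. Picking more colonies would probably just find more single mutants and unedited cells.

With the plasmid resident, cotransform and screen your usual number for a double edit, using primers outside the arms. Evidence on rescue is sparse, so run an empty-vector control on DAP too.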